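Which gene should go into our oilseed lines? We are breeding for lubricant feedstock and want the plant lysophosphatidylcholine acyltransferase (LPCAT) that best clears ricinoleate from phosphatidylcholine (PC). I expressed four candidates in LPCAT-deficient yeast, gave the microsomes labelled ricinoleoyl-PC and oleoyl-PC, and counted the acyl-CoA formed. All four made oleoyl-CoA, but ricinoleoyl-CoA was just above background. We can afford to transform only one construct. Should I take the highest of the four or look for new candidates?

Don't choose or discard anything yet, because those counts mostly reflect which product survived. Yeast thioesterases hydrolyse ricinoleoyl-CoA about five times faster than oleoyl-CoA. Albumin (BSA) protects oleoyl-CoA but barely helps ricinoleoyl-CoA, and an unlabelled acyl-CoA trap does not prevent the loss. Nearly all your transferred ricinoleate is probably free acid in the chloroform phase. Plant LPCATs can remove it several times faster than oleate while appearing to reject it.

Rank them this way:

1. Incubate each acyl-CoA with empty-vector microsomes at your working BSA concentration to check its stability.
2. Deliver 9 nmol of labelled PC, with the two species equimolar, to freeze-dried microsomes containing about 40 µg protein. Add 200 nmol CoA, 1 mg BSA and 10 nmol unlabelled oleoyl-CoA in 100 µl phosphate buffer, pH 7.2. Incubate for an hour at 30 °C.
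3. In parallel, run empty-vector tubes and tubes with the CoA scavenger dithionitrobenzoic acid (DTNB), in excess over free thiols.
4. Extract with acetic acid and chloroform/methanol. Keep both phases and the denatured BSA, which holds most of the acyl-CoA.
5. Separate the chloroform phase by thin-layer chromatography and count each free fatty acid.
6. Wash the aqueous phase and protein three times with chloroform. Saponify, acidify, extract, separate and count the fatty acids.
7. For each acyl group, calculate transfer = (acyl-CoA dpm + free acid dpm − control dpm) / specific radioactivity. The control is the same sum from the empty vector.
8. Confirm that DTNB reduces both products to traces. Persistent free acid points to a phospholipase. Simply omitting CoA is inadequate, because thioesterases regenerate it from the added oleoyl-CoA.

Choose using total ricinoleate transfer and its ratio to total oleate transfer, remembering that expression levels affect the absolute rates. The ricinoleoyl-CoA intermediate is inferred in this assay, and performance in seeds will still need confirming.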